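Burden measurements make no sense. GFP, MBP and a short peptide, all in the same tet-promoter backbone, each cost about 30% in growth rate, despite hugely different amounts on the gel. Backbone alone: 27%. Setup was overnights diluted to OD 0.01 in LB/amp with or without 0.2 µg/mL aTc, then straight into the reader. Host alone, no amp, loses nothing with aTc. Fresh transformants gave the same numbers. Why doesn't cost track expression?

Your measurement is dominated by the cost of inducing the backbone, most likely because aTc is present from inoculation. That can slow cells carrying even an empty tet vector while leaving plasmid-free cells unharmed. Don't take the gap between 27% and 30% as the inserts' true cost, since an already inhibited control can hide real differences. Your controls argue against simple aTc toxicity or a bad clone.

Why early induction does this is unclear. An empty vector still fires its promoter and often translates a leader or tag, and a gel shows only the protein that accumulates. Readthrough might disturb the resistance gene or plasmid replication. You are also inducing cells as they leave stationary phase, so slow recovery may be entering the fit. Another possibility is a shared toxic product, such as a secretion leader or a coinduced TetA pump, so check the map for both. Less likely is an interaction between induction and ampicillin, which your host control doesn't test.

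For the next plate, grow the cells uninduced to OD600 0.5 (cuvette equivalent), then split them undiluted into 0.2 µg/mL aTc or solvent. The right density may differ in your strain, so check that induced and uninduced backbone curves overlap. Add your original condition and the same without amp. Rescue by later dosing implicates timing, while rescue without amp implicates selection, provided that plating shows the plasmid was retained.

Little exponential growth will remain, so compare doublings over a fixed two hours, log2(final OD / OD at induction), using blank-subtracted readings in the linear range. Mild burdens may need a longer window, so also try inducing at 0.1 and 0.25, and use the earliest density that spares the backbone. If none does, try 0, 2, 5, 10, 25, 50 and 200 ng/mL aTc for a dose where the backbone costs little and GFP is still well expressed, though low doses can induce cells unevenly.

If the backbone cost persists, remove its ribosome binding site and start codon. Recovery points to the translated product. Otherwise, add a strong double terminator such as rrnB T1T2 after the cassette, or move to a lower-copy p15A or pSC101 vector.

Report each insert's change in doublings (induced minus uninduced) relative to the backbone's on the same plate, using around six independent cultures, since the differences you are after may be only a few percent.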